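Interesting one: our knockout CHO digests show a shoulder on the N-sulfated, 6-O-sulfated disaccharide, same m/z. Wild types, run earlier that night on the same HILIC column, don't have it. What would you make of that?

I'd suspect a chromatographic effect first, since genotype is confounded with run order. Column drift or saltier digests can distort the peak or partly resolve its anomers. Reinject wild type, knockout and standards in alternating order.

- If all now have the shoulder, wash and re-equilibrate the column with fresh eluents. On BEH Amide, calcium from heparinase buffer may erode resolution, so see whether adding EDTA to 2.5 mM after digestion prevents a recurrence.
- If only knockouts do, inject a fifth as much in matched solvent. A shoulder that merges away suggests salt, overload or solvent mismatch.
- If it persists, spike in the isomeric N-sulfated, 2-O-sulfated standard and compare MS/MS across the peak. Anomers should tend to merge with the column 10 °C warmer, though on BEH Amide they can stay separate.

A distinct, unmatched component could be the rarer 3-O-sulfated isomer, but I'd want an authentic standard and independent cultures before claiming that.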